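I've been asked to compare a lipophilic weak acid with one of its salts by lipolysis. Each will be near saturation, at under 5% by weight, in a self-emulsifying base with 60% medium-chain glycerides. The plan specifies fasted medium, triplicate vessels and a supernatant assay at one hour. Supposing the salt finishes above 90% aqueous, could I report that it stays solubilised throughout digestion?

"Throughout" bothers me. I would be describing an entire history from its last moment, and any system that can recover may look undisturbed by then. I remember this from insect rearing: moist feed can overheat in the first days and be unremarkable at harvest, so the final thermometer reading misses what the larvae endured.

My equivalent of the hot spell would be drug leaving the aqueous phase, and its return would be the cooling. I could end up crediting the salt with preventing a loss when it merely recovers well. Triplicates would only repeat the omission.

In fact, this kind of formulation can be at its highest during dispersion and its lowest just after pancreatin goes in. Drug moves into dense oil and precipitate, and a salt can rebound far enough almost to hide that. So for both forms I'll sample immediately before enzyme and about 5 minutes after, inhibiting lipase on collection. I'll calculate percent aqueous against uncentrifuged totals, correcting for added enzyme and titrant, and report the early low alongside the one-hour value.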